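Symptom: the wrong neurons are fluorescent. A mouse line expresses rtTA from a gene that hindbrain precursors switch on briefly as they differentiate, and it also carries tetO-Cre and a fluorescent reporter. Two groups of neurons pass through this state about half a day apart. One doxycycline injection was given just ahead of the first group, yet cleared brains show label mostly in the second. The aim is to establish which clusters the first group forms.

Recombination depends on driver strength as well as drug exposure. If the second group makes more rtTA, lingering doxycycline can label it more completely than the first. Injecting still earlier may only make labelling sparse.

Check by staining both stages together for rtTA. Then inject successive litters progressively later, and compare the labelled fraction of each cluster within each brain. The clusters that lose label first belong to the earlier group. To mark those neurons directly, use a driver that the second group lacks instead of counting on drug clearance.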